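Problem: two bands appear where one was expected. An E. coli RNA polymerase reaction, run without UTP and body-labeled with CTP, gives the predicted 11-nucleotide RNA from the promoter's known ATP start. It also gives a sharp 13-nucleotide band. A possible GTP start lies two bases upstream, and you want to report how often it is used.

The usual response is to credit the longer band to the upstream start, but omitting UTP makes a leaky stop. If UTP is next required two bases later, RNA from the known start can end there, also measuring 13 nucleotides.

Check your template for that spacing. If it is present, repeat with [γ-32P]ATP as the only label, skipping phosphatase and including an inactive-enzyme control. Polymerase-dependent label at 13 nucleotides reveals downstream RNA that read through. Until you identify that band's 5′ ends, treat its share as an upper bound on upstream initiation.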